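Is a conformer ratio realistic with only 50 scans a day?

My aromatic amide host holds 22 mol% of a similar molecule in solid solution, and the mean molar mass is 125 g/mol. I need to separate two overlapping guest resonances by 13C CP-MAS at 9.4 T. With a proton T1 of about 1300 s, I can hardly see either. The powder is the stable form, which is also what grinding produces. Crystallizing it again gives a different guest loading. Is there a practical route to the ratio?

Probably, yes. Add 1.75 mg of anhydrous CuCl2 per 100 mg of powder (1.6 mol%) and ball-mill it dry at 30 Hz for 30 minutes.

People often expect a solid dopant to relax only the surface. However, vigorous milling with this paramagnetic salt can bring the bulk T1 near 1 s while keeping the polymorph. Your daily scan count could then rise about a thousandfold, which no realistic booking can match.

Hold back some starting material and obtain diffraction patterns on both sides of the treatment. Watch for additional phases, a diffuse halo and changed peak positions, which track guest loading. Any of these means repeating more mildly on unused powder. Your stable form is promising, but these conditions have not been widely tested.

Determine T1 by saturation recovery, spreading delays logarithmically across 0.01–30 s and including a few much longer ones. If part relaxes slowly, mill longer or add copper, and inspect structure and linewidths again. Then average overnight with a 1.3 × T1 delay.

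Validate the fitted ratio separately, ideally on an undoped crystal, because powder diffraction cannot guarantee unchanged conformer populations.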